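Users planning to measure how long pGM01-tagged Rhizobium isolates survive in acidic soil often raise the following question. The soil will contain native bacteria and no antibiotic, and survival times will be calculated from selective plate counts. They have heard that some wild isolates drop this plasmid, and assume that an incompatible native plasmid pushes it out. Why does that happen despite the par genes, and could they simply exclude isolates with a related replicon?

Some wild bean isolates do lose pGM01 without selection, typically from a fifth to a half of their cells within 20 generations in culture. Most show no sign of loss. The reason for the difference is unclear, and incompatibility is only a conjecture, so a replicon screen is no basis for passing or excluding an isolate. Measure retention directly.

1. Grow each tagged isolate alone for about 20 generations without antibiotic, using two successive 1:1,000 dilutions with full regrowth. Test them all, because a stable reference strain does not vouch for a wild one.
2. Plate on nonselective medium and patch about 100 colonies onto antibiotic. Divide the resistant patches by the total to obtain retention. The first plate must lack antibiotic so that plasmid-free cells can form colonies.
3. Alongside the survival experiment, inoculate each isolate alone into sterilised portions of the same soil. If its selective counts fall, recover colonies from these without antibiotic and patch them. Retention in broth need not match retention in acidic soil.
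4. Where both checks give nearly 100%, accept the selective counts. An isolate that keeps its plasmid can still die quickly.
5. Where there is loss, label the counts as minimums. A survival curve drawn from them can combine death with disappearance of the marker and make the isolate look short-lived.
6. For those isolates, first try a count that is independent of the plasmid. Use a chromosomal marker, after confirming that the marked strain survives like its unmarked parent, or identify colonies from nonselective plates by strain-specific PCR or fingerprinting. Total colonies alone would include native bacteria.
7. Calculate survival time, such as the time to a tenfold fall, from the selective counts for stable isolates and the independent counts for unstable ones. Keep every unstable isolate in the comparison until it has been recounted.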